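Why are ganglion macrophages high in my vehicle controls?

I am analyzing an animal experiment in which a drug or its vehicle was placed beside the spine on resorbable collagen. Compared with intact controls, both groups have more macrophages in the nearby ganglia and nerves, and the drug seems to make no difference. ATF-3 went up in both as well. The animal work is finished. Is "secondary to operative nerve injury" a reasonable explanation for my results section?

That phrase claims more than you know. Your vehicle controls carry an implant, and vehicle-soaked collagen can itself cause macrophages to gather in nearby neural tissue, even where contact is unlikely. ATF-3 tells you that neurons were stressed or injured. It can be just as high after an operation with no implant, where fewer macrophages accumulate.

Report drug minus vehicle as the added drug effect. Label vehicle minus intact as the combined effect of surgery and implant. Then write something like this:

"Macrophage density rose in both implanted groups, and no additional effect of the drug was detected. The vehicle-soaked carrier probably contributed, although this design cannot distinguish its effect from that of the operation."

Keep the word "probably," because the evidence is modest and may not apply to other products or to implants enclosed in the disc space. To check it in future, add an identical operation without collagen and subtract its day 7 macrophage density from the vehicle group's. Also avoid calling the cells damaging on counts alone, since they may be involved in resorption or healing.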